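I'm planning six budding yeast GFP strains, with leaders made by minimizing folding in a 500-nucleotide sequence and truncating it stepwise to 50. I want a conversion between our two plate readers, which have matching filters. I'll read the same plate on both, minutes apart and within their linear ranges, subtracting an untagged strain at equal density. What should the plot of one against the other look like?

People will mention autofluorescence, but your untagged strain takes care of that. What caught my eye was the nested series cut from one optimized parent. Side products of optimization grow more numerous with size and can pass for an effect of size itself. Low-folding leaders can collect cytosine-rich motifs reported to repress yeast translation, so your long ones may well be dimmer than length alone would make them.

That only misleads someone who attributes the dimness to length. You are comparing two measurements of the same well, and leader length appears on neither axis. A strain making less GFP, for whatever reason, simply sits lower on the same line.

Expect a straight line passing close to the origin. Make the truncations as planned, fit the background-subtracted readings, and use the slope as your conversion factor at those gain settings.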